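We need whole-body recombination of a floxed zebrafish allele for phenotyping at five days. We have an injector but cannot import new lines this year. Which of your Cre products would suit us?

Cre mRNA injected at the one-cell stage would suit you best, as it acts early and needs no new line. I can't confirm specific products or stock here, so look for capped, polyadenylated mRNA encoding nuclear-localised Cre, ideally codon-improved.

1. Inject about 1 nl into the cell, comparing 25, 50, 100 and 300 pg, and keep the dose giving the most healthy, fully recombined larvae.
2. Include Cre-injected siblings without the floxed allele, so that toxicity isn't mistaken for your phenotype.
3. Check individual larvae for loss of the unrecombined allele, ideally by qPCR, because an excision band alone doesn't prove completeness.

Recombinant Cre protein is a good alternative if you need earlier action or want to avoid RNA. Protein isn't replenished, so TAT-Cre needs about 1 ng. Lots and loci may differ, so compare 0.5, 1, 2 and 5 ng. Skip plasmid, which is too mosaic. Maternal gene product survives excision and may soften your phenotype.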